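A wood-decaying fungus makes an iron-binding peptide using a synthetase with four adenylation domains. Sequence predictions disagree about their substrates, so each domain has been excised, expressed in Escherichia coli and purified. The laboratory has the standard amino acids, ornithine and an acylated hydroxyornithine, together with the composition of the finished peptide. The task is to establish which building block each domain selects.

The customary approach is to measure ATP-[³²P]pyrophosphate exchange and rebuild any construct that gives no counts. Its flaw is that label enters ATP only through the reverse reaction. A healthy domain with effectively irreversible adenylation can therefore look dead. How often this happens is unknown, and the explanation is inferred, so test the forward reaction directly.

1. Screen all four domains by exchange. Incubate 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris (pH 8) for two hours at 25 °C. Count the charcoal-bound label. Clear profiles need no second screen.

2. Most importantly, rescreen any silent domain across the panel by hydroxylamine trapping, which captures the adenylate as a hydroxamate without requiring reversal. Use 300 µL containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. Leave it for 16 hours at 30 °C.

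3. Add an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge, read the supernatant at 540 nm, and subtract each substrate's no-enzyme blank. The acylated hydroxyornithine binds iron itself, so judge it by exchange or mass spectrometry.

4. Within each domain and assay, calculate 100 × net signal / highest net signal. Provisionally assign the best substrate that clearly exceeds the no-amino-acid control, separating close candidates by initial rates.

5. Incubate a construct carrying the cognate phosphopantetheinylated thiolation domain with substrate, ATP and magnesium. Its intact mass should rise by n × (amino acid mass − 18.01 Da) for n residues. Some domains attach several, concealing the single addition. In that event, lower amino acid and ATP to about two equivalents per protein.

6. Compare the assignments with the peptide, allowing one domain to supply several residues.

Suspect a missing substrate, misfolding or poor boundaries only when both assays fail. Keeping the upstream condensation domain may then help.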